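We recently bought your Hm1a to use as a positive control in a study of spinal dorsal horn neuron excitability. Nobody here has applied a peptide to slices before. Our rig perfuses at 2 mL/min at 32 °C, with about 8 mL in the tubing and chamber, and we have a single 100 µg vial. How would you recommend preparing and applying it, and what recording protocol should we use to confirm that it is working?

Start at 200 nM in a small recirculating volume, because single-pass perfusion would use the whole vial in about an hour. Hm1a is roughly 4 kDa, so 100 µg is about 25 nmol. Spin the vial down and dissolve it in 250 µL of water containing 0.1% BSA for a 100 µM stock, adjusting for the stated peptide content. Freeze 30 µL aliquots in low-binding tubes at −20 °C or below, and thaw each only once.

One aliquot in 15 mL total, including your 8 mL of tubing and chamber, gives 200 nM, so you have eight runs. Include 0.1% BSA in both baseline and peptide ACSF to limit adsorption, and bubble gently because it foams. Rehearse with dye to check mixing, and start recirculating before taking the baseline. Allow 15 to 20 minutes after addition, since one circuit takes over seven minutes and peptides enter tissue slowly. Choose cells near the surface and use a fresh slice each time, as washout can be incomplete.

Record in current clamp with potassium gluconate internal and fast synaptic transmission blocked, including glycine receptors. Favour tonic-firing or labelled inhibitory neurons in inner lamina II and lamina III. From −70 mV, run 1 s steps in 10 to 20 pA increments before and after application, and repeat one step at twice rheobase every 20 seconds in between. Hm1a slows NaV1.1 inactivation, so look for more spikes, better sustained firing or broader spikes compared with BSA alone. A strong effect can instead cause plateaus or depolarization block, in which case reduce the concentration.

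Step counts can stay unchanged even when Hm1a is working, so also look for a lower threshold with 10 ms pulses. If counts are flat, omit the blockers, stimulate afferents to evoke spikes on about half of trials, and apply peptide with the stimulus fixed. Near threshold, a few millivolts can turn failures into spikes. This suits hippocampal CA1 but is uncertain in dorsal horn, so compare with BSA alone.

Not every dorsal horn neuron will respond. If several still show nothing, try 500 nM, bearing in mind that selectivity falls as concentration rises, or check the peptide on NaV1.1-expressing cells, where sustained current during a step to −10 mV should clearly increase. If supplies run low, puffing 0.5 to 1 µM near the soma uses only microlitres, although the concentration at the cell is less certain.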